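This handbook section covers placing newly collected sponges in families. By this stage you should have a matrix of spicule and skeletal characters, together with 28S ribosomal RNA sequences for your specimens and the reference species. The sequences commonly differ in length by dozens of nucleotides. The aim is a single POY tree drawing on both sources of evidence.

1. Align to a secondary-structure template, confirming stems by compensatory substitutions. This establishes homology independently of the skeleton.
2. Load confidently aligned regions as prealigned, with equal costs and gaps as a fifth state. Left unaligned, bases can shift toward the morphological tree and hide conflict, even under equal costs.
3. Enter each ambiguous region as its own unaligned fragment, so optimization acts only where homology is uncertain.
4. Keep insertions in different helices in separate fragments, because they are not homologous.
5. Search everything together, weighting morphology one to match the sequence costs.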